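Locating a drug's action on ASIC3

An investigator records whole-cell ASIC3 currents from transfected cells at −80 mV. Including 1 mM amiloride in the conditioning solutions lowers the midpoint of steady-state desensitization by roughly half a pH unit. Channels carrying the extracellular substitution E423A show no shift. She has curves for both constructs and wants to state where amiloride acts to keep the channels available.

Every curve was collected at one negative voltage, which draws cationic amiloride into the pore. Pore and extracellular actions therefore remain confounded. E423A cannot separate them, because it moves the drug-free midpoint by half a unit or more and may disrupt desensitization itself.

Repeat the wild-type curves at −80 and +50 mV with concurrent controls, identical pipette solutions and equal calcium, which strongly affects the shift. From pH 8, condition for 20 seconds with or without amiloride, then test at pH 6 without it. Confirm equilibration with longer conditioning. Sample every 0.05–0.1 units near the control midpoint, retaining some acidic points. Fit normalized current to 1/[1 + 10^(n(pH50 − pH))] with n free, and compare control-minus-drug midpoints.

Expect the shift to shrink to about 0.1 units at positive voltage as block weakens. Test decay and the pH 7 to pH 6 current ratio separately, since amiloride's effects on these persist.

This pattern supports a pore contribution without proving a binding site. The pore mutant G445C offers a cross-check, because it reduces the shift while sparing the baseline, although it requires coexpression with wild type.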